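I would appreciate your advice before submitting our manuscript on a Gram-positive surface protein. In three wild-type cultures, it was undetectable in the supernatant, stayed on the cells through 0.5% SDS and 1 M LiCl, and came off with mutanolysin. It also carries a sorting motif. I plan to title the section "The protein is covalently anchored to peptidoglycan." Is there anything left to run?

Your pattern arises whenever a protein withstands washing but escapes as the wall is dismantled, which can happen even without sortase. Repeat all the fractions alongside a motif mutant or a strain lacking every sortase, loading equal cell equivalents. Movement into the mutant's supernatant or washes supports anchoring that depends on the motif or on sortase, even if much stays behind. If the strains look alike, fractionation cannot decide, so look for the peptidoglycan-linked peptide by mass spectrometry. Until then, your heading should claim only tight association with the wall.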